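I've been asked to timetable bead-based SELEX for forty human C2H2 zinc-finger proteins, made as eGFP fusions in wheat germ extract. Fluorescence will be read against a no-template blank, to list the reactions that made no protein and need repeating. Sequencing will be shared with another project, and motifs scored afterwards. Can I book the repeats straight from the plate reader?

An early signal is steering a decision, which makes me pause. Such signals flatter when later steps can fail, as when gut cysts in hot-reared mosquitoes overstate how many will carry malaria parasites in their salivary glands.

Zinc-finger preparations likewise often glow and yield no motif. That is especially common with human lysate, which succeeds about a third as often as wheat germ.

But to be misled, I would have to read brightness as binding. My list concerns only whether protein was made, and detecting failed expression is what fluorescence is good for. I'll read the plate, book repeats for wells at blank level, and send the rest into selection as planned.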